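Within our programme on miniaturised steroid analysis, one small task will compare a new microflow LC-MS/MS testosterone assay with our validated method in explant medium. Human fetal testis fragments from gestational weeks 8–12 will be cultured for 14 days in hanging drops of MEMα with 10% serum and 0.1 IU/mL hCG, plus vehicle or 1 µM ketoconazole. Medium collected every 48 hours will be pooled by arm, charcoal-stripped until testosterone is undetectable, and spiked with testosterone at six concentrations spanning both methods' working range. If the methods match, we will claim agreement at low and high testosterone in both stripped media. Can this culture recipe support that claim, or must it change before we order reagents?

The claim concerns agreement between two measurements of added testosterone, so the culture serves only to supply a matrix. A weakness in the recipe matters if it survives stripping and undermines that comparison.

The first candidate is biological performance. Testosterone output may vary with gestational age, respond unevenly to hCG or decline over 14 days, and 1 µM ketoconazole may suppress it only partly. These would matter if the two arms had to provide the high and low concentrations. However, endogenous testosterone is removed and the six spikes set the range independently in each pool. The same step disposes of testosterone contributed by the serum.

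The second is chemical interference. Ketoconazole alters the precursor profile, and the drug or an isobaric steroid such as DHEA could in principle disturb measurement. Charcoal sufficient to remove testosterone should also deplete these hydrophobic compounds. Remaining salts, proteins and lipids may suppress ionisation differently at the two flow rates, but any resulting bias would be a real difference between the methods, which the comparison is designed to detect. Binding of the spike to serum proteins is likewise common to the material that both methods receive.

The third is scope. Pooling conceals donor variation, and stripping removes interferents present in native medium, so agreement would not establish performance in individual unstripped samples. The proposed claim is confined to the two stripped media, however, and both are tested directly across the working range. Pooling seven collections also eases the volume constraint of hanging drops.

The culture recipe can support the stated claim, and reagents can be ordered without changing it. Confidence is high, because the low and high testosterone concentrations are set by spiking and do not depend on how the explants perform.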